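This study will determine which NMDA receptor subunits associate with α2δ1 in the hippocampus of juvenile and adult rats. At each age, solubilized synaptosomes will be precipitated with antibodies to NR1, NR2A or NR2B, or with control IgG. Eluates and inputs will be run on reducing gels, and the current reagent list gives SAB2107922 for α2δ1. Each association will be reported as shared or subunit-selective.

Every precipitate will be probed with the α2 N-terminal antibody Sigma C5105 before any association is classed as selective. SAB2107922 binds residues 527–576 and can largely miss α2δ1 in NR1 and NR2B precipitates while detecting it with NR2A and in the input. This false selectivity occurs in mouse periaqueductal gray, and although it is not established for rat hippocampus, our classification depends on trustworthy negative lanes.

The δ1 antibody HPA008621 will provide confirmation. At both ages, a subunit will be scored as associated when its N-terminal signal near 150 kDa exceeds the matched IgG control.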